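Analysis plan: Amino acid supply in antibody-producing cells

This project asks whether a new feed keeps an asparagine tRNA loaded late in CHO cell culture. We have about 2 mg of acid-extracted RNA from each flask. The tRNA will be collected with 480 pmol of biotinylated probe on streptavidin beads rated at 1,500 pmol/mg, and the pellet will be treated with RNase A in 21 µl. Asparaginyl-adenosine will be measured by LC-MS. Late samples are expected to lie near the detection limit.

Each peak arises from tRNA that is first captured and then cut to free its product from the pellet. Beads beyond the probe's needs barely improve capture, and doubling them can forfeit over half the signal. We will therefore start at 1.25 × probe ÷ capacity, or 0.4 mg, and gain sensitivity by increasing RNA input. Because this penalty is not established across bead types, we will first test 0.2, 0.4 and 0.8 mg in triplicate on pooled RNA. All flasks will then receive one RNA input and the smallest bead mass that gives close to the best signal.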